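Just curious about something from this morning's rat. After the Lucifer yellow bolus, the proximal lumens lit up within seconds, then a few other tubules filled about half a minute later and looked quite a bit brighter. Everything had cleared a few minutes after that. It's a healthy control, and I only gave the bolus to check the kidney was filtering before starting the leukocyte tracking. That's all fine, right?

Yes, that's just what a healthy kidney should do. Lucifer yellow is freely filtered, so it reaches the proximal lumens within seconds. The tubules that filled later were almost certainly distal segments, and half a minute is about right for the trip through the loop of Henle.

They look brighter because much of the filtered water has been reabsorbed by then, concentrating the dye left in the lumen. Clearing within a few minutes shows that tubular fluid is moving freely, so you can go ahead with the leukocyte tracking.

If you recorded the bolus, keep the movie. It gives you a handy map of proximal and distal segments in that field, should you later want to know which tubules the leukocytes gather around.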